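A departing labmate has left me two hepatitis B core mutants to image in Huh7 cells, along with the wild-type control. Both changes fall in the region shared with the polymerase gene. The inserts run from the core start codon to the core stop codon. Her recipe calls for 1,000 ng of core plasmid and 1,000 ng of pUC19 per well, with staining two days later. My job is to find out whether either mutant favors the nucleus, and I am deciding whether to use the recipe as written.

Half of this DNA is a second plasmid, so I should consider what it does. If it expressed wild-type polymerase to make up for the altered overlapping gene, I would cut it to less than a fifth of the core plasmid mass. Extra polymerase tends to keep core cytoplasmic and can make a nuclear mutant look ordinary. But pUC19 is just carrier DNA, and inserts that end at the core stop codon lack most of the polymerase gene. These cells will have no source of viral polymerase. The recipe can stand, and I will proceed as usual.

1. I will first map wild-type behavior with 250, 500 and 1,000 ng of core plasmid, bringing each well to 2,000 ng with carrier and fixing at 24, 48 and 72 hours. Wild type can be quite nuclear while its level is low, and labs differ in what they see.

2. I will transfect wild type and both mutants in parallel with the inherited half-and-half mix. A carrier-only well will show background staining.

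3. At 48 hours I will fix all the coverslips, stain with one core antibody and a DNA dye, and collect images at constant settings.

4. I will lyse duplicate wells for a Western blot. A poorly expressed mutant might look nuclear simply because there is less of it, so I need similar levels before crediting the mutation.

5. After a neighbor codes the slides, I will sort about 500 core-positive cells from each into mainly nuclear, mainly cytoplasmic and mixed groups. I will do the whole experiment three times independently.

6. I will follow up any shift by blotting nuclear and cytoplasmic fractions, remembering that this may be less sensitive than microscopy.

If a mutant is consistently more nuclear than its matched control, I will report that. If it stays cytoplasmic, I can accept that result too.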